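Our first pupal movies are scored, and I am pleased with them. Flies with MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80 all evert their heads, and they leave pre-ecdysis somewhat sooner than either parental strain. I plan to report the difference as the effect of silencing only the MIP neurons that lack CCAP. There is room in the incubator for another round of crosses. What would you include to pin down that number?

I would add a version with Pburs-Gal80 or Burs-Gal80 in place of CCAP-Gal80. Your word "only" assumes complete protection, yet CCAP-Gal80 lets some MIP-Gal4 activity through in the cells of abdominal neuromeres 1–4 that launch ecdysis. Head eversion shows just that they work well enough. They also make bursicon, and the lines built from its subunit genes block your driver better there.

Since silencing these cells delays ecdysis, your number may understate the advance. That is an inference from qualitative larval staining, so check it directly. Combine each Gal80 with MIP-Gal4 and UAS-mCD8-GFP, and double-stain for CCAP and GFP at the age you film. Go through the segments, looking for peptide-positive, GFP-negative protected cells and GFP-positive targets.

Then score pre-ecdysis onset to ecdysis onset for each Gal80, no Gal80 and both parents in parallel. The bursicon lines should leave the CCAP/MIP cells of neuromeres 8–9 silenced, so a timing difference could come from coverage as well as leakage. Report each estimate with the cells actually spared.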